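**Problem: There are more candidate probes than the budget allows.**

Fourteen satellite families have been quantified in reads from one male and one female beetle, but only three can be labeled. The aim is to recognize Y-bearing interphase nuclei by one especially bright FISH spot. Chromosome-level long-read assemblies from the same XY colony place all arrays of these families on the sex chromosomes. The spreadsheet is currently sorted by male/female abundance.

**Explanation:** Whole-genome read counts add together a family's copies from every chromosome. The male/female ratio is thus about (A_male + X + Y)/(A_female + 2X), where A is the autosomal amount. Substantial autosomal arrays can hide Y enrichment, or create a false lead when they differ between individuals. Where that is possible, or where arm landmarks are wanted, part of a panel should be picked regardless of bias.

These candidates have no autosomal arrays in the assemblies, and the readout is spot brightness. The expression reduces to (X + Y)/(2X), which increases with the very contrast being sought. The existing sort order is appropriate.

**Action:**

1. Make sure counts were divided by library size before the ratios were calculated.
2. Treat families with ample male reads and no female reads as leading candidates.
3. Label the three most male-biased families, breaking near ties in favor of greater abundance.
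4. Hybridize nuclei from several known males and females under identical conditions, and keep the probe that separates them most consistently.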